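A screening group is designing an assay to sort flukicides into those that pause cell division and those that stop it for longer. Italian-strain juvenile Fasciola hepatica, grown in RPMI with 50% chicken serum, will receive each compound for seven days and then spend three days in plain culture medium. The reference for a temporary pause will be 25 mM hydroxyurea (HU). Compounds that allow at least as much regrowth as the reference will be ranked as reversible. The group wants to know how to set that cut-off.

**1. Can regrowth in the HU wells define reversible inhibition?**

No. These worms gain about a fifth in area over the three drug-free days, yet very few of their nuclei label with EdU. The proposed reference is therefore a worm with continuing suppression of proliferation. A compound that matched it could be ranked as reversible while still holding division down.

**2. How should the group set up its control and score the compounds?**

First, prepare HU wells and untreated wells of the same age for three sampling points: the end of exposure, three days after washout and seven days after washout. At each point, pulse with EdU for 24 hours and count positive nuclei per worm. Measure *nanos* and *ago-2*, the presumed neoblast markers, in parallel worms.

Next, accept HU as a reversible reference only if labelling and markers both come back towards the untreated values. If both remain low, lower the dose first and repeat the whole check. Growth and labelling are already reduced at 10 mM, but the titration may not turn up a reversible concentration. Markers that persist without labelling do not qualify as recovery.

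Finally, score the test compounds by their own EdU counts at the end of exposure and after washout. Record area separately, and state the recovery interval with every classification, since three days says little about what happens later.

**3. Why do the worms enlarge when so few cells are making DNA?**

The cause is unknown. A long exposure might kill the neoblast-like cells. They might instead survive in arrest, possibly aggravated by EdU, while other cells get bigger. Neither explanation has been demonstrated, and the assay decision is the same under both. The group should use 25 mM HU as a control for suppressed proliferation, discard the regrowth cut-off, and call a compound reversible only on direct evidence that proliferation returns.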